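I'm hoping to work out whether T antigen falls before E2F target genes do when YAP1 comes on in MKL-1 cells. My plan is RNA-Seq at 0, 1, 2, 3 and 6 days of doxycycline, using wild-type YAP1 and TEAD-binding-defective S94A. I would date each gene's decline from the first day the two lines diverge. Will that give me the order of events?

It could mislead you. S94A raises T antigen transcripts in MKL-1 while wild type lowers them, so their separation overstates the decline and could date it too early.

Collect same-vector induced GFP at every time point, and call each construct's changes against that day's GFP. Keep S94A as your test of TEAD dependence, discarding a wild-type hit only if the mutant shifts it the same way. Genes that move oppositely, including large T, then stay in. Read the order of events from the wild-type-versus-GFP curves.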